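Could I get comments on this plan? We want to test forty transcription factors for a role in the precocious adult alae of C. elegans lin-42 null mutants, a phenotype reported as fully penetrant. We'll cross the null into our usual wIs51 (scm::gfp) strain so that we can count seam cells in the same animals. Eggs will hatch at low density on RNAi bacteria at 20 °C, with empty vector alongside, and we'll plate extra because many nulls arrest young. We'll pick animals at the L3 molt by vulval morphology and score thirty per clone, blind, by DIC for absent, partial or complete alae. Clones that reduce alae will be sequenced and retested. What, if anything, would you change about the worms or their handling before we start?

You are looking for the loss of a phenotype in thirty animals per clone, so everything depends on how reliably the controls make early alae. If nearly all do, even modest suppression will stand out, and the plan looks ready to run.

Now imagine finishing the screen and finding that many empty-vector animals lacked alae too. What would explain it? Starvation and passage through dauer can soften heterochronic defects, but your eggs hatch on food at low density, so that is unlikely. Early arrest costs you animals, but you are plating extra and comparing survivors with survivors. Blind scoring and retesting should take care of wishful calls on faint ridges.

Staging deserves a little more thought, because a timing mutation can shift vulval development relative to the molts. An animal picked too early would look suppressed. However, the controls share that mutation, so the concern narrows to clones that alter the vulva themselves, and those can be caught at the retest.

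The likeliest explanation would be that full penetrance belonged to the original strain under its original conditions. You are adding an integrated array, with whatever is linked to it, and feeding RNAi bacteria. Either could modify developmental timing. I have no specific reason to expect strong suppression from a routine seam marker, so I would not give up your cell counts over it. Still, you have yet to see the baseline on which all forty comparisons rest, and measuring it takes only a few plates.

I would keep the worms and handling as planned, with two checks. Before screening, score the newly marked null beside the unmarked null on empty vector, and proceed once you see that it retains nearly full penetrance. When retesting hits, confirm the molt by the loosened cuticle as well as the vulva. I am fairly confident that the design will work, though the penetrance remains an expectation until you count.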